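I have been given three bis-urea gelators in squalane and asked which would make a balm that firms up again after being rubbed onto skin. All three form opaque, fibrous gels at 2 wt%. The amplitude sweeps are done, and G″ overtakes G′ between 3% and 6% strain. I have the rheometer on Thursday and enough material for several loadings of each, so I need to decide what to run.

A fibrous gel can flow while much of its network probably survives, ready to reconnect. Seeing G″ above G′ therefore won't tell me I have destroyed it. It might heal almost completely after 100% strain yet barely recover from the several hundred percent that rubbing imposes.

I'll shear separate fresh loadings at 100% and 700% for 10 minutes, follow each for 50 minutes at one linear strain, and calculate 100 × recovered G′ / original G′. The 700% result will count most. Evidence for that limit is thin, so I'll treat it as a starting point and recheck poor recovery on roughened plates.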